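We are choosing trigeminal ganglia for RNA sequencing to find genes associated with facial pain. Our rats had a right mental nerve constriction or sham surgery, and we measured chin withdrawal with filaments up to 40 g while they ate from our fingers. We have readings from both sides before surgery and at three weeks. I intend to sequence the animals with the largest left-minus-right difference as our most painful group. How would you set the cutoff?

Set it on the right side's fall from its own baseline, beyond the variation seen in shams. In hand-fed rats, the uninjured side's threshold can about double after constriction while the injured side holds steady, so your ranking could select animals whose left chin became less responsive. Evidence for this drift is limited, so plot both sides separately over time. Keep your readings above 15 g, because roughly 16–32 g is ordinary during feeding. If no right-sided fall emerges, sequence injured versus sham ganglia without labelling either group hypersensitive.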